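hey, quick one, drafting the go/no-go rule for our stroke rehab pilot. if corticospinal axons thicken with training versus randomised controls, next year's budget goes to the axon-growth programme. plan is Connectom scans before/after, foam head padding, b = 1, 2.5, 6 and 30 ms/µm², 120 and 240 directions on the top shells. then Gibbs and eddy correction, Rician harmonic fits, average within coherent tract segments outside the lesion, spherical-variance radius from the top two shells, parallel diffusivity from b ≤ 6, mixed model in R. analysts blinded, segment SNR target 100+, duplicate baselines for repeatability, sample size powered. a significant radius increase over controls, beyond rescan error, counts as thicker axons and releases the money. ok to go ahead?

The money depends on what a larger fitted radius means, so I'll start with which axons the scan can see. With Connectom gradients at b = 30, I roughly estimate that restricted diffusion across an axon of 0.5 µm radius costs 0.03% of its signal, against about 8% at 2 µm, because attenuation scales with the fourth power of radius. An SNR of 100 resolves around 1%. Typical axons could therefore thicken substantially unnoticed, while the estimate follows the few widest structures.

Several other worries seem covered. Extra-axonal water is largely suppressed by b = 6, Rician fitting addresses the noise floor, and spherical variance removes isotropic signal from cell bodies. Duplicate baselines capture ordinary motion and rescan error.

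However, corticospinal segments outside the lesion still contain fibres undergoing Wallerian degeneration over weeks to months. These produce swellings and fragments several micrometres wide, alongside aligned glial processes whose signal can survive the variance calculation. Once volume weighting is included, a 3 µm radius swelling contributes roughly 700 times as much attenuation as an equal length of 1 µm axon. A small change in damaged fibres could thus outweigh real growth, and losing thin axons could raise the estimate without anything thickening.

Randomisation balances the initial injury on average, but training could itself alter fibre survival, debris clearance or gliosis. That would give a repeatable, significant group difference that passes your rule for the wrong reason. Parallel diffusivity might flag beading, but it cannot exclude all these alternatives.

I would run the scans but change the rule: treat a positive result as a training effect on tract microstructure, and release the axon-growth budget only with independent evidence of calibre change, such as histology in a matched animal training model. I am quite confident that the radius alone risks funding the wrong mechanism, and that a null result would not exclude growth.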